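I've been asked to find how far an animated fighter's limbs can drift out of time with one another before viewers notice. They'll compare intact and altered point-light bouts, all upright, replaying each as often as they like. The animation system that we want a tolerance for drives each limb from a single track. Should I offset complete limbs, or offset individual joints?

Viewing time would be the common concern, since judging coordination between limbs is slow, but unlimited replay covers that.

With complete limbs, my altered stimulus keeps much of the original's character. That matters when a further manipulation degrades both alike, because its effect can drop out of the comparison. It probably explains why inversion barely changes whole-limb thresholds, although it doubles those for joints desynchronized within limbs.

For that to trouble me, there would have to be such a manipulation. Every bout here is upright, so there is no inversion cost to lose. I need only the detectability of one kind of timing error, and our system makes that error a limb at a time. I'll offset complete limbs, run a staircase on the size of the shift, and report the 75 percent threshold.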